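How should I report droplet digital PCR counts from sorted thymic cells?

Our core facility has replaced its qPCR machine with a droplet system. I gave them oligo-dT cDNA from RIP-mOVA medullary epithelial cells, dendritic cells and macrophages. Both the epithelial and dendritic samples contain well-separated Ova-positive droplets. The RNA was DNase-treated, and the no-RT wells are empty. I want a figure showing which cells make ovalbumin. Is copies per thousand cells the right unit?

Plotting those counts as expression could label dendritic cells as ovalbumin producers when they contain no coding message. Droplets count cDNA from either strand, and oligo-dT copies antisense RNA too if it is polyadenylated. Your DNA controls cannot detect that.

Ordinary qPCR has the same weakness. It finds Ova across several antigen-presenting subsets in RIP-mOVA, although RIP-OVAhi, with the same promoter, is positive only in mature medullary epithelium. Antisense transcription is a plausible explanation, but real dendritic cell expression remains possible.

Go back to the RNA and set up three reverse transcriptions per population. Use the Ova reverse primer to copy sense RNA, the forward primer to copy antisense RNA, and enzyme without primer to measure self-priming. Count each by droplet PCR, alongside nontransgenic cells. Subtract the unprimed background to get sense copies (S) and antisense copies (A), switching to tagged primers if it is substantial.

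Then plot S per thousand cells, with S/(S+A) beside it. This assay needs local validation, so compare it with sense RNA in situ hybridization and cell markers.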